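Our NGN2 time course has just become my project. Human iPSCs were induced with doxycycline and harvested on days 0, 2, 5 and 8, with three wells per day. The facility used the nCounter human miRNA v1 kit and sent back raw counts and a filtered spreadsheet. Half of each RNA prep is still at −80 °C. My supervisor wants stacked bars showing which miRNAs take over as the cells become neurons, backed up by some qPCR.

It is tempting to spend the qPCR on the biggest movers, but a miRNA that the kit never registered would not be among them. I expect miR-124 in these neurons, and v1 can fail to see it even when qPCR indicates it makes up most of the pool. Leaving out a share f multiplies the others by 1/(1 − f), which is fourfold at three quarters. If f grows after induction, my trends will be wrong too.

First, I'll write down the expected species, including the miR-302 family early and miR-124 and miR-9 later, and reserve RNA from all twelve preps. I'll compare that list with the probe list and raw counts, giving qPCR priority to anything missing or near background.

Next I need at least two anchors that both platforms can quantify. I'll consider miR-302a and miR-96. They needn't be stable, but miR-302a may be too low by day 8, in which case I'll need another there. Adding miR-9 and miR-103 gives me extra comparisons.

Then I'll normalize the counts to the positive controls, run qPCR on the matching preps, and confirm that detected miRNAs show similar fold changes on both platforms, using ΔΔCq with 5S rRNA.

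If miR-124 was missed, I'll calculate this for every well and anchor:

miR-124 counts = anchor counts × 2^(Cq of anchor − Cq of miR-124).

The mean across anchors replaces the failed reading. Every total, share and rank then gets recalculated, and each legend identifies that segment as qPCR-derived.

Finally, I'll redraw the bars with each anchor alone and report the spread. Matching fold changes won't prove that reverse transcription is equally efficient or that the anchor probes are typical, so precise percentages would require synthetic standards. This failure is sparsely documented and unexplained, and a lane of synthetic miR-124 would check it directly. Should the panel follow miR-124 properly, or qPCR show it is scarce, I'll substitute nothing.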